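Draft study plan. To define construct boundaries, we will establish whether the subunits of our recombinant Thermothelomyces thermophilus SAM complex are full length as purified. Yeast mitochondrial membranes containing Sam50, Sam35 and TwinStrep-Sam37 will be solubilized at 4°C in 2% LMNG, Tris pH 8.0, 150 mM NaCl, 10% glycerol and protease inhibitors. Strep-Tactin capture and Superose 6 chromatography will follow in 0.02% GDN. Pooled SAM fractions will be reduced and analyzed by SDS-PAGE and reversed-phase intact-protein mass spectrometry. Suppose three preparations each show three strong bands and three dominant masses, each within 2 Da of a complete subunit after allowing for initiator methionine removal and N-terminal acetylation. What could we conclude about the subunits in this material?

Three preparations each give three dominant masses within 2 Da of the complete subunits. The smallest possible truncation, loss of one glycine, removes 57 Da, nearly thirty times that tolerance. Methionine removal subtracts 131 Da and acetylation adds 42 Da, but these allowances create only a few predicted values per chain. A truncation offset by an adduct closely enough to match one would be a remarkable coincidence.

Proteolysis has hours in which to act during purification, although cold and inhibitors slow it. A nicked subunit could stay assembled through Strep-Tactin and Superose 6, so those steps alone prove little about continuity. Reduction and denaturation would separate the pieces, however, and even a nicked chain that somehow held together would gain 18 Da. Neither outcome fits the dominant masses.

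Mass spectrometry can favor species that elute and ionize well, and the Sam50 barrel could easily be recovered poorly. Here its complete mass is observed, so that concern largely falls away. The gel has different biases and also shows three strong bands, arguing against abundant large fragments. A form missing a few residues could hide within a band, but would usually ionize much like its parent and appear as a separate mass. Detergent adducts would add about a thousand daltons and could not plausibly mimic these matches.

Affinity capture selects Sam37 molecules that retain the tag, and pooling selects assembled complexes. This limits what can be said about the starting membranes, but the question concerns the purified material. Minor clipped forms at a few percent could still escape notice.

I would conclude with high confidence that Sam50, Sam35 and TwinStrep-Sam37 are predominantly full length as purified, apart from the stated N-terminal processing. I would use the complete expressed sequences as the construct boundaries without further terminal mapping. The result does not show whether those termini are ordered or dispensable, only that they are present in this material.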